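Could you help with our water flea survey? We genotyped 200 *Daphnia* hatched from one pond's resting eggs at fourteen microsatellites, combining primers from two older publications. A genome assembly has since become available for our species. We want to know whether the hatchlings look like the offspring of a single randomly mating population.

Most people would load all fourteen markers into poppr and test the multilocus association index, r̄d. That assumes fourteen separate loci, but your two sources may have targeted the same region under different names. Overlapping markers pass to offspring together, whereas the test randomizes them independently. You could thus reject random mating wrongly, and removing repeated genotypes would not protect you.

Start by mapping both primer sets onto the assembly. Wherever products are nested, overlapping or adjacent, retain just one. Favor the most dependable calls, breaking ties by completeness and then diversity. Bear in mind that markers on different contigs are not guaranteed to be unlinked.

Use the shortened panel to call multilocus genotypes again, make sure the accumulation curve reaches a plateau, and clone-correct. Run `ia` with 999 permutations before and after correction, giving priority to the latter.

Finally, exchange each retained marker for its partner. A signal seen only with both included suggests duplicated information. One that persists may reflect mixed lineages in the egg bank, so test within them if numbers allow.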